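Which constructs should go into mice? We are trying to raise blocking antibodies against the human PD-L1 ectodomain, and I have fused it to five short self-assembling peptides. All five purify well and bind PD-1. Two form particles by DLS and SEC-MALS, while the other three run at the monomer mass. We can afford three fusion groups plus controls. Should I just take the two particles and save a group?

Best answer: Use that group for an apparent monomer. A fusion can look monomeric on both instruments and still be much more immunogenic than unfused antigen. Weak oligomers might form in crowded tissue, although that explanation is unproven.

Exclude constructs only for impurity, precipitation, poor yield or lost binding. To choose among yours, immobilize PD-1 on an SPR chip, inject each fusion and unfused PD-L1 at 200 nM for two minutes, and record fifteen minutes of dissociation. Plot ln(R/R0) against time, where R/R0 is the fraction of response remaining. Run about six replicates, since a useful difference in slope may be slight.

Slower dissociation favors a construct, as does longer retention of labeled protein in the draining lymph node, followed for at least 72 hours. Neither is a validated predictor, so also aim for varied peptide types with a record of assembling.

Then immunize alongside unfused PD-L1 with identical boundaries, dose and adjuvant. The evidence for this approach is narrow, so let your blocking, anti-PD-L1 and anti-scaffold titers pick the winner.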